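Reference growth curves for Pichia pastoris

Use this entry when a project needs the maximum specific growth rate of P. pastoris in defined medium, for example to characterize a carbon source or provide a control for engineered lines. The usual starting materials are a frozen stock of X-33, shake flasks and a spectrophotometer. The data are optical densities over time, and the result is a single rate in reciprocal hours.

A quick run of X-33 in plain minimal medium is likely to understate the maximum rate and mislabel it as wild type. Whatever the catalog says, this strain has a defective His4 (C557G), and histidine synthesis can set its pace. Steps 1 and 2 matter most.

1. Use Y-11430 (CBS7435) for any wild-type value. It is the unmutagenized ancestor, whereas X-33 has an altered cell wall and over 70 additional mutations from GS115, which histidine cannot repair.

2. For X-33 or GS115, add filter-sterilized L-histidine at 40 mg/L to both preculture and main culture. Supplementing both keeps the inoculum from starting out short of histidine.

3. Make the base medium with 5 g/L glucose, 13.4 g/L yeast nitrogen base (with ammonium sulfate, without amino acids), 0.4 mg/L biotin and 100 mM potassium phosphate, pH 6.0. A fixed recipe keeps runs comparable.

4. Increase histidine when you increase carbon, because dense cultures exhaust it. Allow roughly 0.5 g of dry cells per gram of glucose and 10–15 mg of histidine per gram of cells.

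5. Grow replicates at zero, single and double doses, ideally beside Y-11430. The ancestor should barely respond, which helps distinguish the defect from a general nutritional benefit.

6. Measure OD hourly and take µ as the slope of ln(OD) against time in exponential phase. Sparse readings confuse a long lag with a low rate.

7. Accept the dose only if doubling it leaves µ unchanged, showing that supply is adequate. Any remaining shortfall against Y-11430 points to the other mutations.

8. Calculate the bias as 1 − µ(without)/µ(with). Its size is poorly characterized, so use your own figure.

9. Record strain and supplement with the rate. Modelers need both, and should permit histidine uptake up to measured consumption or biomass demand.

Leave histidine out of His+ selection media, where it defeats selection. Strains with sequence-verified wild-type HIS4 should not require it.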